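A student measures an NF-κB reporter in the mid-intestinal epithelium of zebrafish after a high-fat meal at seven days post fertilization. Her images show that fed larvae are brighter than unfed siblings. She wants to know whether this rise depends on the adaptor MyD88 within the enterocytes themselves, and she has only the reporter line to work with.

Each cell's brightness reflects signalling through the proteins it holds when the meal arrives. Suppose MyD88 is made at rate s and decays with rate constant k, giving a steady level s/k. Blocking a fraction b of synthesis for time t leaves

P(t)/P(0) = 1 − b(1 − e^(−kt)).

First, b must be appreciable around day seven. After egg injection it has dwindled, and endosomal trapping might seem to make it zero for free morpholino too. However, pinocytic mid-intestinal enterocytes absorb enough from swallowed water to give a useful b, unaided by carriers or gavage. She should therefore bathe larvae in 20 µM unmodified morpholino, alongside control-oligo siblings.

Second, depletion takes time. She should begin on day six, feed after 24 hours, and maintain the bath throughout. Small k calls for about 48 hours.

Third, if uptake cells supply a fraction f of the sampled protein, the apparent loss shrinks to fb(1 − e^(−kt)). Both protein and reporter must therefore be measured in that segment.

Because b is below one, an unchanged response is inconclusive. Evidence across genes is sparse, so she should verify depletion and confirm effects with another oligo and graded doses.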